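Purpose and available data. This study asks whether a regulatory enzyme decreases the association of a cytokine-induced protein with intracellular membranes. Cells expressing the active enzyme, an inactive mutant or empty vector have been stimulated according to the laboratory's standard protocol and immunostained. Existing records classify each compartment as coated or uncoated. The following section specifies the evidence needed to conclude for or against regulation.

The conventional analysis compares coated fractions after full stimulation, which invites a false negative. Plentiful target may exceed the enzyme's capacity, and classification discards partial losses from compartments that remain coated.

Our primary outcome will therefore be intensity per compartment near the induction threshold.

1. A cytokine titration in control cells will define target abundance and loading. The window will be determined locally because support for its generality is slight.
2. Constructs will be compared at rising-phase doses, including the lowest reliably measurable one, and at the standard dose. Similar target expression will be verified.
3. Initially, 20–40 compartments per condition per experiment will be chosen without viewing the target channel. Background-subtracted intensities will be acquired under constant, nonsaturating settings.
4. Reduction, defined as 1 − (mean active intensity / mean control intensity), will be calculated by dose and experiment, with confidence intervals across experiments.

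A negative conclusion requires unchanged intensity across the responsive range. An effect confined to weak induction will not be taken as sufficient explanation for any phenotype seen under strong induction.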